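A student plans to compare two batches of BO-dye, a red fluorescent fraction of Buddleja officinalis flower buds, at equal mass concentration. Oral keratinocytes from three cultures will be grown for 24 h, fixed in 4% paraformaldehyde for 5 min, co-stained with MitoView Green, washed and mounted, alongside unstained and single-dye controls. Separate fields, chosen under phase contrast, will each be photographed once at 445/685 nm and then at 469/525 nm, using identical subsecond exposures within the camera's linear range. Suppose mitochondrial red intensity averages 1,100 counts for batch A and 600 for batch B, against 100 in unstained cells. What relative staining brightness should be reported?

Bleaching is worth considering first, because a red-emitting plant pigment could well be sensitive to blue light. However, each field receives one subsecond red-channel exposure before the green image, and focusing under phase contrast adds comparatively little light. Equal fractional fading would cancel in the ratio. To create this difference from equally bright samples, batch B would have to lose half its exposure-averaged signal while A lost almost none, which is unlikely for batches of the same fraction.

MitoView Green could also contribute red counts, since 445 nm light excites it weakly. Very little of its emission reaches 685 nm, though, and it would take about 100 extra counts to move the ratio from 2.0 to 2.25. The MitoView-only control will reveal any such leakage, while the BO-only control will reveal quenching or energy transfer caused by co-staining.

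The remaining handling could affect retention. Brief paraformaldehyde fixation largely preserves membrane lipids, but washing and mounting may remove some lipophilic pigment. Both batches receive the same treatment, and whatever remains is the staining brightness you want to compare. Fixation-induced autofluorescence is included in the unstained background.

Subtracting that background gives 1,000 counts for A and 500 for B, so report that batch A stains about twice as brightly as batch B at equal mass concentration under these conditions. The raw ratio of 1.83 understates the difference. This describes staining performance, without distinguishing whether A contains more fluorophore or is better retained.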